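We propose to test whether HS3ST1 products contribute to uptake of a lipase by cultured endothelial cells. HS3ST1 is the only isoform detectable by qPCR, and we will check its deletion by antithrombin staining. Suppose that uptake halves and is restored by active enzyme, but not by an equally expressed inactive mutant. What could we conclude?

As reviewer, I paused at the use of a motif-specific probe to assess a diverse modification, because unrecognized forms can persist unseen. Such knockouts can retain most of their measured 3-O-sulfated heparan sulfate with neither antithrombin signal nor detectable transcripts. That would undermine a claim that the modification is absent or unnecessary.

Your question, however, is whether this enzyme's products contribute. Other 3-O-sulfated structures may well remain, but they cannot explain away a decrease that only the active enzyme reverses.

You could conclude that HS3ST1 products contribute to lipase uptake. Mass spectrometry isn't needed for that claim, so proceed with the staining, uptake assay and rescue as written.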